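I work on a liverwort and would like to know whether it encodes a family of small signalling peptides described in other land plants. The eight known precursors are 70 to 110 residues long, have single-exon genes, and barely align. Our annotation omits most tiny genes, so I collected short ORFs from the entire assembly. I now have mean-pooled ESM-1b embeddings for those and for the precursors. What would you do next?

Rank the ORFs by Manhattan distance on the raw embeddings: for each precursor, sum the absolute coordinate differences and sort ascending. Euclidean distance is a reasonable alternative, but scaling to unit length turns its ranking into the cosine ranking. In a genome-sized pool, cosine can bury a true homolog for every query and make the family look absent.

This advice comes from bacterial peptides, and experience elsewhere is mixed. Mix your precursors into the complete liverwort set, ignore self-matches, and keep a metric only if they find each other among the five nearest neighbours.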